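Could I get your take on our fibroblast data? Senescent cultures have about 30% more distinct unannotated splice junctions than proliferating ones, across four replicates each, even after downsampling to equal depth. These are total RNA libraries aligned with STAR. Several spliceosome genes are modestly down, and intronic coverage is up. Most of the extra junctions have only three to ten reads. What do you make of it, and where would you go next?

I would rule out an alignment artefact first. STAR can split unspliced reads between nearby similar repeats, inventing junctions that have canonical motifs and recur across replicates. Your senescent libraries contain more intronic RNA, which is rich in repeats, so they could yield more false junctions at equal depth. This may explain only part of the excess. Run EASTR, which checks flanking similarity and genomic copy number, on every BAM, then compare each group's flagged fraction and recount distinct junctions.

For any remaining excess, my best bet is a modest rise in splicing noise, but more nuclear pre-mRNA in the senescent libraries could produce the same picture. Total RNA captures processing intermediates, and equal depth does not mean equal sampling of each gene. Weaker nonsense-mediated decay is a third possibility. The lower spliceosome expression is only suggestive, since those genes also fall when cells stop dividing.

I would next calculate, for each annotated intron, the fraction of junction reads joining one of its ends to an unannotated site. Use unique reads, overhangs of at least 12 bases and genes well expressed in both states, and compare at the replicate level. If the excess disappears, expression or RNA composition probably explains it. If it persists after matching intronic coverage, with cryptic sites near normal ones and extra exon skipping, reduced fidelity is more convincing. Enrichment for premature stop codons would point towards decay. Check too that duplication rates are similar and that all samples used the same STAR junction set.

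At the bench, the most useful addition is a quiescent control, ideally with poly(A) or cytoplasmic libraries from all three states. A few hours of SMG1 inhibition would test decay, since the gap should narrow if that is responsible. Use LeafCutter on the filtered junctions to pick about ten recurrent, better-covered events for RT-PCR, as those with three reads will be hard to confirm.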